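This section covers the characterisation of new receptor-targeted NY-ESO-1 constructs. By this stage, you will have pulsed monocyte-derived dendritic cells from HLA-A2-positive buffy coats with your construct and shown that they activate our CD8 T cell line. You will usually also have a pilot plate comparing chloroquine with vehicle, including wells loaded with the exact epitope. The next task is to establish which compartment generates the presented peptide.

The signal on your plate arises when antigen is cleaved, loaded onto MHC-I and displayed to T cells. A drug can weaken it by reducing either peptide supply or MHC-I. Chloroquine at 25 µM for three hours can lower surface HLA-A2 while exact-epitope responses stay normal, probably because excess peptide saturates the T cells.

1. **Stain HLA-A2 after every inhibitor, including substitutes such as bafilomycin.** This check matters most. Match the assay's dose, timing and activation state, then divide each donor's background-subtracted fluorescence with drug by that with vehicle.
2. **Weaken the epitope control.** Titrate it to match the construct's response and compare drug with vehicle there. This should expose defects that saturation hides, but staining remains necessary.
3. **Limit your claim.** If HLA-A2 is reduced or unmeasured, record "drug-sensitive; processing and MHC-I availability cannot be distinguished". Extra donors share the same bias. If staining and titrated responses are preserved, this confound is unlikely.
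4. **Map the route with drugs that preserve MHC-I and viability.** Apply epoxomicin (0.25 µM), MG132 (10 µM) or cathepsin S inhibitor (5 µM) for 30 minutes before and throughout a three-hour pulse. Inhibition by both proteasome drugs supports cytosolic processing. Because this is indirect, confirm it by TAP blockade or a cytosolic export assay.
5. **Assign routes separately with and without 100 ng/ml LPS.** TLR4 stimulation can bring out proteasome and cathepsin S dependence. Add LPS with the antigen, since overnight exposure can deplete uptake receptors, DC-SIGN by roughly tenfold.
6. **Take two readouts.** Stain CD107a/b after 45 minutes of coculture, because reversible inhibition wanes after washout. Collect overnight interferon-γ to catch TLR4 enhancement that degranulation may miss.

Support for the HLA-A2 loss is limited, and its contribution to weaker responses is unknown. The LPS effect also has a narrow basis, so repeat these checks for each construct.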